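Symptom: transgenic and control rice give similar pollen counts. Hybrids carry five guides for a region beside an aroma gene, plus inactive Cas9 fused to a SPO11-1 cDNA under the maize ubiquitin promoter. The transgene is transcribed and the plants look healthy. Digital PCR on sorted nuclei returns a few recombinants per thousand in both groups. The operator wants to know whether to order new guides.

**Likeliest cause:** The fusion may be inactive, which new guides cannot fix. In rice, the cDNA form cannot be relied on to supply SPO11-1 function, even when transcribed.

**Remedy:** Substitute the genomic sequence with all its introns. Introduce it into seed-derived callus from a spo11-1 heterozygote, and proceed only if homozygous mutant regenerants regain fertility while dCas9-only mutants stay sterile. Confirm that anthers contain uncleaved fusion. Then screen numerous hybrid events for protein, individual guides and binding.

**Also check:** A few calls per thousand is within the range of assay noise, which can mask a real difference. Combine pollen from the two parents and assay it with both hybrids. Take its recombinant fraction as background and compute (test − background)/(control − background). Present this beside the uncorrected ratio, with uncertainty from all three samples.

**If nothing changes:** Evidence for stimulation is limited, and outcomes vary by lab. Try stronger expressers and another locus, and accept an increase only after it recurs in progeny heterozygous for the region.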